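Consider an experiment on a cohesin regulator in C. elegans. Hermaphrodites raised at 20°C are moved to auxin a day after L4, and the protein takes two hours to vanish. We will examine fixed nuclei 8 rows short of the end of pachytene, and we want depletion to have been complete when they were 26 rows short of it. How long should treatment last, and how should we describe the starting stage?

A nucleus's position records the distance it has traveled at a speed that falls during prophase. Nucleotide labeling averages that movement from meiotic entry onward, giving the familiar one row per hour. Within mid-to-late pachytene, travel takes about 1.5 times as long as that average implies.

First, fix the coordinates. Let x be the number of rows before the end of pachytene, where rows narrow to two nuclei. The speed v is approximately 1.2 rows per hour above x = 20, 0.79 from 20 to 12, and 0.57 below 12.

Next, note that n rows at speed v take n/v hours. A nucleus crosses the regions in turn, and depletion must precede the journey, so:

Exposure = lag + Σ(n/v).

Our path gives 2 + 6/1.2 + 8/0.79 + 4/0.57, or about 24 hours.

The inverse relation, n = v × t, shows what the conventional 20-hour exposure would do. After the lag, 18 hours remain. Late pachytene consumes seven and mid-pachytene ten, leaving one hour for roughly one more row. Depletion would have been complete only at row 21.

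To name the stage, count pachytene rows in age-matched gonads at both onset and dissection, since the region grows meanwhile. If the lengths were 42 and 62, row 26 would lie 38% or 58% of the way through. Report both.

Finally, test v, since these values come from small samples of one background without auxin. Photoconvert about three rows of Dendra2-tagged H2B at 405 nm, return the worms to treatment conditions, and image about ten hours later. Then v is the displacement of the band's center divided by the interval. Measure each segment separately, in at least five gonads with biological replicates. Failing that, bracket the exposure by a few hours. New measurements are needed for males, older or sperm-depleted animals, other temperatures, or a depletion that alters progression or ovulation.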